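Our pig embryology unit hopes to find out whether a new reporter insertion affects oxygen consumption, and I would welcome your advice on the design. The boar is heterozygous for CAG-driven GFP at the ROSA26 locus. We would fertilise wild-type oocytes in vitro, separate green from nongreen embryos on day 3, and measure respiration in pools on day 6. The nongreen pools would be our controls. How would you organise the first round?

Spend the first round finding out whether nongreen means noncarrier on day 3. In mouse embryos, two paternally inherited reporters under another supposedly constitutive promoter, PGK, start out weak: mKO2 at Pou5f1 until the 8-cell stage, and EGFP at Sox2 until the blastocyst stage. Whether CAG at a pig safe-harbour site behaves similarly is an open question. If it does, your control pools would contain carriers and mask a respiratory difference.

1. Fertilise wild-type oocytes with this boar's semen, so that about half the embryos are carriers, and culture them individually.
2. Image each on day 3 and daily through the late blastocyst stage, keeping the settings fixed.
3. Record bright or dark at each session, and only then genotype each embryo by PCR.
4. Find the first day on which the scores match the genotypes.

Once routine sorting begins, genotype the dark pool if the green share stays below half.

If day 3 matches, keep your schedule. If agreement comes later but by day 6, sort then. If it comes too late or never, measure embryos singly and genotype them afterwards, or use another marker.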